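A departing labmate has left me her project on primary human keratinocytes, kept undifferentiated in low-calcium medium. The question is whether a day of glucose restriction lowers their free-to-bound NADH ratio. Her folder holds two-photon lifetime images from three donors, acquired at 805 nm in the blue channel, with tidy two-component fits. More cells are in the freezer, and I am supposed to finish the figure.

I'll have to thaw those cells. Even undifferentiated, they have about a fifth of their protein as keratin, whose 1.5 ns glow hides in the "bound" term of a tidy fit and can't reliably be masked away. It strengthens sharply from around 780 nm, so replacing 805 nm with 720–750 nm matters most.

First I'll scan 725–810 nm, detecting at 450–470 nm, on NADH, keratin, their mixture, my cells and fibroblasts. If the keratinocytes head toward 1.5 ns while the fibroblasts don't, I'll suspect keratin and fix my wavelength below the upturn.

Then I'll fit two exponentials convolved with the instrument response and plot distributions of τm = (a₁τ₁ + a₂τ₂)/(a₁ + a₂). Keratin can still contribute, so my legend will describe a₁/a₂ as apparent.

Could glucose restriction change keratin itself? An immunoblot will check that. If possible, I'll also see whether keratin 5 siRNA shortens τm relative to non-targeting siRNA. That can reveal interference but can't correct it, because knockdown may change metabolism too.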